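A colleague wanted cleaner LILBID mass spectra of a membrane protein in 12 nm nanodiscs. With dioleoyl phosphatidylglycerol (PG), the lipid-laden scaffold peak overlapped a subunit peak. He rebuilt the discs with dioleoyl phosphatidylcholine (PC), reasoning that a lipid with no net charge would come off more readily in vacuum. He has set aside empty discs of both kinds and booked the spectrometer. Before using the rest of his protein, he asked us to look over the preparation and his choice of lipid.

The rebuild is unlikely to help, because it keeps the dioleoyl chains. With those chains, PC, PG and phosphatidylserine stay on the scaffold about equally. Polar interactions do strengthen when water is removed, but anionic or hydrogen-bonding headgroups do not raise this count. Contact between scaffold and tails may be the reason, although that has not been tested.

The more promising change is to keep PG and move to dimyristoyl chains, which should shed nearly half the attached lipid. PC stays high even with short saturated chains. If his protein fits in an 8 nm disc, that should remove several more dimyristoyl lipids.

We recommend the following before he spends any more protein.

1. Add empty dimyristoyl PG discs to the set and inspect every batch by size exclusion. Badly formed discs can give deceptively low counts. Scaffold trimers or tetramers in a spectrum are a further warning.
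2. Run the empty discs as negative ions, starting in 50 mM ammonium acetate near pH 7. Turn up the laser until monomers with distinct adducts appear, and use that energy throughout.
3. Convert to a mass axis and measure full widths at half maximum, including that of lipid-free scaffold. The count is (loaded monomer width − bare width) / lipid mass. It measures spread. For an average occupancy, divide the centroid shift by the lipid mass instead, and expect a different number.
4. Compare the count with the visible adduct ladder. An advantage of one or two lipids is a tie unless it holds up in replicates.
5. If dimyristoyl PG narrows the peak, reconstitute the protein in it and confirm activity, since lipid choice can affect function and subunit assembly.

This advice rests on limited evidence from empty discs. It does not distinguish chain shortening from saturation, and specific binding sites on his protein may still prefer certain headgroups.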